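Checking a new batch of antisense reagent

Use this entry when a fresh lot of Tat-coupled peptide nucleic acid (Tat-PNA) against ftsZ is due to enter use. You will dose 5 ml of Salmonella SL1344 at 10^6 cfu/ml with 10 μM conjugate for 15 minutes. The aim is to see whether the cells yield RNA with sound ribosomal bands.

1. Include scrambled conjugate, free Tat and water. The last two alone miss extraction problems caused by conjugates.
2. Add RNAprotect to stabilize the RNA, then pellet.
3. Digest for 5 minutes with 0.5 mg/ml lysozyme in TE, pH 8.0, and add 3.5 volumes of RLT. This gives normal 23S and 16S bands. Hot formamide shifts them after Tat-PNA treatment, despite working on untreated cells.
4. Add ethanol to 60% and purify on miRNeasy columns. Columns alone do not remove the shift.
5. Run a denaturing gel, and judge RNA quality from the new lot's own lane.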